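The leukocyte coping assay is meant to gauge how strongly neutrophils respond, from the light that stimulated blood emits. Horse blood peaks near 55 minutes, far later than reported for several other mammals, for unknown reasons. A half-hour recording borrowed from those species makes a slow response look feeble.

I also read about mutant mice with deficient uterine glands and weak progesterone signalling. Their uteri become receptive about a day late, so the implantation signal LIF fails on the usual day, although it works on the next. Both cases show me how someone else's timetable can disguise lateness as inability.

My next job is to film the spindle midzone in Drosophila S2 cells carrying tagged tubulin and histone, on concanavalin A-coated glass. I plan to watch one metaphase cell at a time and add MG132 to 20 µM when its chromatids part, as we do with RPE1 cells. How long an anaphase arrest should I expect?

I too am importing a timetable, and it allows almost no time for a response. RPE1 corresponds to the quick mammals and normal mice, and S2 to the latecomers. MG132 needs roughly 30–60 minutes in S2 cells, probably because it enters slowly. By then cyclin B will be gone, so I should expect no arrest, and I could easily conclude that these cells cannot be held.

Neither remedy carries over directly. Recording longer won't recover a finished anaphase, and whereas the mice need a later dose, my cells need an earlier one.

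Since I can't predict onset that far ahead, I'll mark many metaphase cells, take a baseline round, and dose them together at 20 µM. With the drug left in, I'll revisit them every five minutes and keep those entering anaphase about 30–60 minutes after addition. That window rests on few cells, so I'll confirm it in my first session, booking at least two hours from dosing.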